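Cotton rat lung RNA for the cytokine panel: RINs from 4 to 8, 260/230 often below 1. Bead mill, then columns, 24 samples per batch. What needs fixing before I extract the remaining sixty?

You probably have two separate problems: degradation before or during lysis, and guanidine carryover from the columns. Fix the degradation first, because variable integrity can bias cytokine comparisons, whereas a low 260/230 often has little effect on RT-qPCR.

With 24 samples per batch, my best bet is that tissue thaws while waiting. Drop to 8 to 12, keep everything on dry ice, and put 20 to 30 mg of still-frozen lung straight into at least 600 µL of lysis buffer with fresh 1% beta-mercaptoethanol or 40 mM DTT. Homogenize immediately in two or three bursts of 20 to 30 seconds, cooling briefly between them, then spin out debris. Plot your existing RINs against processing order and necropsy order. A decline within batches implicates extraction, while a pattern by collection time suggests damage that re-extraction will not repair.

For the 260/230, add a third ethanol-based wash, let it stand for a couple of minutes, and dry spin for two minutes in a clean collection tube. Keep flow-through off the column tip, include on-column DNase, and elute in 30 to 50 µL. Check concentrations too, since the ratio is unreliable below about 20 ng/µL. Existing salty samples can go through a cleanup column, although that will not improve their RIN.

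Try this on four to six spare pieces first, including lungs that scored well and badly, aiming for RINs of at least 7 and ratios near 1.8 or higher. If they still fall short, homogenize in TRIzol, separate with chloroform and load the aqueous phase, mixed with ethanol, onto the columns. If thawing during cutting is unavoidable, soak the frozen tissue overnight in RNAlater-ICE at minus 20°C.

Randomize treatment groups across the remaining batches, and re-extract the worst early samples where tissue remains. For those you cannot replace, use amplicons under about 120 bases, random-primed cDNA and two or three stable reference genes, and check that RIN does not track with treatment.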